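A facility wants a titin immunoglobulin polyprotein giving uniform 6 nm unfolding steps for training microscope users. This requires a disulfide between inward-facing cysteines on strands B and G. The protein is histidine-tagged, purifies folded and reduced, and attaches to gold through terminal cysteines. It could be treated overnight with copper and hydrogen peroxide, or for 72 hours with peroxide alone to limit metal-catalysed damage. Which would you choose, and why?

Model answer: Both routes ask a dissolved agent to alter groups surrounded by densely packed material. In such cases penetration can set the yield, and rates measured on freely available groups promise too much. Cellulose analysis offers an example. An acid treatment adequate for fine powders leaves some coarse ones partly undissolved, probably because it soaks into them too slowly.

Here the packing is the immunoglobulin fold, which probably keeps peroxide from the cysteines. After 72 hours at 0.3%, most pairs would still be reduced, and trainees would mainly record 26 nm steps. The gentler route would yield a useless standard.

I would choose copper, since it is known empirically to bring most buried pairs to the disulfide overnight. Protein free of chelators and reductants should receive 1 mM CuCl₂ and 0.3% peroxide, at 4 °C or, if conversion is incomplete, at room temperature. Exposed terminal cysteines also oxidize, so I would regenerate them with 20 mM TCEP for 30–60 minutes on ice, conditions that well-buried bonds withstand. After size exclusion, I would address the concern about damage by checking intact mass and aggregation, and verify that 6 nm steps predominate at forces sufficient to unfold reduced domains as well.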